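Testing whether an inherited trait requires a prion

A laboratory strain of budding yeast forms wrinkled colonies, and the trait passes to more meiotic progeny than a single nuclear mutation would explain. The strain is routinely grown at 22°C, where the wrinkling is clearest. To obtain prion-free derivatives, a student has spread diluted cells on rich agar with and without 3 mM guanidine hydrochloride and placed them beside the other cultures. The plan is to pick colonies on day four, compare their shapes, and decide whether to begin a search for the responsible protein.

The decision requires cells that have divided repeatedly while Hsp104 was inhibited, and these plates may not supply them. Although 3 mM guanidine is nearly harmless at 30°C, at about 22°C it can slow or prevent colony formation even in wild type. Empty plates would therefore not show that the strain needs Hsp104 or a prion. Arrested cells also remain uncured, so recovering wrinkled colonies from them would not exclude a prion.

1. Move the treatment to 30°C if the strain permits it. Only the later scoring of shape needs 22°C. Otherwise, use the warmest suitable controlled incubator.

2. For treatment below 30°C, first spot serial dilutions of the strain and wild type on 0, 0.5, 1, 2 and 3 mM at that temperature. Include the density you will use for picking colonies, since streaks can grow where diluted cells fail. Check the plate batch with wild type at 30°C.

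3. Record colony sizes at matched times, then incubate longer to separate delay from failure. Divide dilution-corrected counts with drug by those without, and take the highest dose that reliably yields isolated colonies.

4. Passage a known prion reporter through single colonies at that dose and temperature. Score curing on drug-free agar against an untreated control. This check matters because the evidence for cold toxicity is qualitative, covers few strains, and establishes no tolerated, effective dose at 22°C.

5. If no dose allows both growth and curing, transiently express dominant-negative Hsp104.

6. Apply the verified treatment, then compare several treated and untreated lineages on drug-free agar at 22°C.

Stable loss of wrinkling in treated lineages supports searching for an Hsp104-dependent prion. Persistence counts against such a prion only if the cells divided under conditions known to cure.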